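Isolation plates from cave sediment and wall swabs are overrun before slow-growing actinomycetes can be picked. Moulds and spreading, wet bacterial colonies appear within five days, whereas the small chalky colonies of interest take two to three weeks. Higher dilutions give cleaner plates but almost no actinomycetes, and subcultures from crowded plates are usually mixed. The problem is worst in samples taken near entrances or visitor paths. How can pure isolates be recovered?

Dry and gently heat the samples, then plate on a lean medium containing both antifungals and nalidixic acid. Dilution removes actinomycetes along with their competitors, so you need selection, especially where visitors and outside air bring in nutrients and spores.

- Air-dry sediment for five to seven days in a covered dish, which kills many of the wet Gram-negative spreaders. Suspend 1 g in 9 ml of saline, or a swab in 1 to 2 ml, and heat at 50 to 55 °C for six minutes.
- Use humic acid-vitamin agar, with starch-casein or tenth-strength R2A as a second medium. After cooling to 50 °C, add cycloheximide and nystatin at 50 mg/l each and nalidixic acid at 20 mg/l. Cycloheximide is toxic, including to reproduction, so weigh it in a hood.
- Spread 100 µl of the first three tenfold dilutions on well-dried plates, since surface moisture encourages swarming. Incubate at 20 to 25 °C for four to six weeks.
- Inspect twice weekly under a dissecting microscope and pick tiny filamentous colonies with a fine needle before they turn chalky. Remove sporulating mouldy plates unopened.
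- Streak onto the same selective agar, then take single colonies through two rounds without antibiotics. Check purity by Gram stain and on tryptic soy agar, where suppressed contaminants show up.

On the first run, plate treated and untreated portions side by side. This shows what is helping and preserves heat-sensitive actinomycetes that do not form spores.

If spreaders persist, Gram stain them. Large Gram-positive or spore-bearing rods suggest Bacillus, which survives drying and heat. For these samples, try 0.05% SDS with 6% yeast extract at 40 °C for 20 minutes, then dilute and plate.

To rescue stubborn mixtures, including your existing subcultures, inoculate the centre of a sterile 0.22 to 0.45 µm cellulose ester membrane laid on agar. Peel it off after four or five days and reincubate. Many actinomycetes send hyphae through, while unicellular bacteria stay on top.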